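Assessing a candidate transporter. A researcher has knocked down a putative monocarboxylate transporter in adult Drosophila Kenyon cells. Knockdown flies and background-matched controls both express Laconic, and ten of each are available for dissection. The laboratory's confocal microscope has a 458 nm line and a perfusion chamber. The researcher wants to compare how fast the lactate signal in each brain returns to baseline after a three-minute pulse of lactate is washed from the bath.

This experiment calls for ordinary live imaging. When the aim is to compare resting levels between genotypes, insisting on living tissue can needlessly restrict collection, because relative differences can survive 30 to 45 minutes in ice-cold 4% paraformaldehyde. Here the quantity sought is a rate of recovery within each brain. Measuring it requires repeated readings from cells that are still transporting and metabolizing lactate, and fixation would stop both processes.

1. Work at a consistent circadian time, alternating genotypes and spreading the recordings over several days if necessary.
2. Dissect one brain in physiological saline, secure it in the chamber, and begin perfusion. Keep temperature, flow rate and settling time the same for every preparation.
3. Excite the donor at 458 nm and collect donor and acceptor emission every few seconds. Use low laser power and record until the baseline is stable.
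4. Apply the lactate pulse, with pH and osmolarity matched to the saline. Return to plain saline and continue recording through recovery.
5. Correct for movement and background fluorescence. Outline each lobe separately and calculate R = acceptor/donor for every frame.
6. Divide R by its mean baseline value, R0. Laconic loses FRET on binding lactate, so R/R0 should fall during the pulse and climb during washout.
7. Measure the time from the start of washout until the ratio has recovered halfway to baseline. Compare genotypes using one half-time per brain for each lobe.

Record some brains with saline alone to reveal bleaching or drift, and confirm that the chamber exchanges its contents much faster than the signal recovers. Check also that the pulse produces similar deflections in both genotypes, since a saturated sensor can make recovery look delayed. A longer half-time in the knockdown is consistent with slower lactate clearance, although clearance reflects both export and metabolism.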